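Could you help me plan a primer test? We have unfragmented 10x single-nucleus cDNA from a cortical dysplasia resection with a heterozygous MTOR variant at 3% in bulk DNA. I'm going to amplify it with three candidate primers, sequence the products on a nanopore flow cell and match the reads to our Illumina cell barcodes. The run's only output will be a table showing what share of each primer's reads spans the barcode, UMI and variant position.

Barcode matching is the usual approach, and its flaw appears when it is followed by consensus genotyping: in MTOR dysplasia, it can call severalfold more mutant nuclei than bulk DNA predicts. That job calls for a stricter UMI-matched set and a comparison of both sets with the bulk allele fraction.

Your table assigns no genotypes, so barcode matching is enough. Align the reads to the MTOR transcript, locate the barcode and UMI, and count the reads that also reach the variant position. Choose the primer with the highest share of complete reads.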